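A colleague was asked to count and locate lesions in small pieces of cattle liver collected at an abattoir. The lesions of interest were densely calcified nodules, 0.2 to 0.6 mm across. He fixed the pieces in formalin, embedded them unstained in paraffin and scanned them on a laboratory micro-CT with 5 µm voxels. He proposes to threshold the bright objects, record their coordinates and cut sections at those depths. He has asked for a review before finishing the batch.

The plan is sound, and he should continue in paraffin.

Unstained liver becomes difficult when the target is fine soft-tissue anatomy, such as sinusoids, because protein is only modestly denser than wax. That job calls for a pilot with narrow cores, long scans, drift correction and phase retrieval. If contrast stays poor, fixed liver can be freeze-dried, scanned with air in its spaces and then embedded for H&E and immunostaining. Its architecture largely survives, although its volume can fall to around 30% of the original.

These nodules, however, are calcified. Mineral absorbs X-rays far more strongly than either liver or wax, and even the smallest nodule spans about forty voxels. He already has the contrast he needs. Drying would only shift the positions he wants to record.

He can threshold, count and section as proposed. Since performance in wax is uneven between laboratories, he should match a few bright objects to stained sections from the same block, using them to confirm his threshold before applying it throughout.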